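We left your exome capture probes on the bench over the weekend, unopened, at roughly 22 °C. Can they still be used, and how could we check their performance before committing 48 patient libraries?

They may well be usable, but it depends on the chemistry. DNA probes generally tolerate a sealed weekend at 22 °C. RNA baits, normally stored at −80 °C, are more vulnerable and need testing before you trust them. Return the tube to its labelled storage temperature, quarantine it, and send technical support the lot number, time and temperature to ask about stability data.

The most informative check is a small capture, since probe concentration says little about performance.

1. Choose a library that has captured well before, ideally from a reference such as NA12878.
2. Capture equal aliquots with the exposed probes and a properly stored tube, using your usual input, pooling and PCR cycles. Use historical results if you have no spare tube, and replace any enzymes that were also left out.
3. Compare post-capture yield and fragment size. A marked drop is a warning, although normal yield does not prove enrichment.
4. Sequence and downsample to equal read counts. A few million reads will show the on-target rate, but use your normal depth to compare duplication, uniformity, GC dropout and targets covered at 20x.

If the results meet your existing acceptance limits, proceed with one pool before the rest. Otherwise, replace the probes. For diagnostic work, document the excursion and get your quality lead's approval first.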